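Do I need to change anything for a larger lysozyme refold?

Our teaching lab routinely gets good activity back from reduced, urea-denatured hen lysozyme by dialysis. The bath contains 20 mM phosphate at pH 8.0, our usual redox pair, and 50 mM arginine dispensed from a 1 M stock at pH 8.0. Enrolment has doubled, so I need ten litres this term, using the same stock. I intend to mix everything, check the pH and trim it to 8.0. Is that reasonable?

Go ahead and mix the ten litres, then trim the pH as planned. The deciding detail is that your arginine stock is already at pH 8.0.

Order of preparation becomes important when someone puts unneutralised arginine base into lightly buffered phosphate. The bath then ends up near pH 10 or a little above, despite its label. A protein may owe part of its successful refolding to that alkalinity, so a colleague who carefully restores the labelled value can get a precipitate instead.

Whichever powder your stock began as, it was brought to 8.0 before reaching the bath. Combining it with phosphate at the same pH cannot create that two-unit climb. Your classes have been refolding near pH 8 all along, and a minor correction simply reproduces their conditions. You have no reason to set up an extra alkaline bath.

Let the mixture reach its working temperature before adjusting it, and add the redox pair fresh. Keep the protein concentration and bath-to-sample ratio unchanged, and run your customary activity assay against native lysozyme.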